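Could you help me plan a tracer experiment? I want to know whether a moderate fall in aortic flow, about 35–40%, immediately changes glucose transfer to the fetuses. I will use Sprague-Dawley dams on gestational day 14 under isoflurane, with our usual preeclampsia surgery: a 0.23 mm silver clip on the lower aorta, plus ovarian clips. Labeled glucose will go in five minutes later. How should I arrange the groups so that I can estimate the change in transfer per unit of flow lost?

Your tracer would arrive within minutes of a 0.23 mm clip, when downstream aortic flow is down by about 85%. You would be studying severe restriction, and dividing by an assumed 35–40% would more than double the apparent effect per unit of flow lost.

Settle the gap before using any tracer.

Begin with about 0.43 mm in a few pilot dams. That size comes from bench experience and needs confirming in your hands. Hold the isoflurane steady, place a flow probe downstream, and record ten minutes of baseline and five minutes after clipping. Calculate the fraction lost as one minus the ratio of clipped to baseline flow. Shams should get the same dissection and a clip on fat, and their flow should not move.

Widen the gap if the loss exceeds 40%, and narrow it if the loss is below 35%. Measure blood pressure too, since the wider clip may not give your usual hypertension.

Then randomize dams to the calibrated clip or sham surgery, and use each clipped dam's measured flow loss in your transfer calculation.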